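A developmental biologist who sees two sister astrocytes touching in mouse cortex naturally assumes a recent division. Yet these pairs of support cells remain common after division has almost ended. Sisters move apart more slowly with age, and some probably never separate, so counting pairs greatly exaggerates late proliferation.

Any count of things in a temporary state depends on how long they stay there. Slow departures inflate it, and quick departures shrink it.

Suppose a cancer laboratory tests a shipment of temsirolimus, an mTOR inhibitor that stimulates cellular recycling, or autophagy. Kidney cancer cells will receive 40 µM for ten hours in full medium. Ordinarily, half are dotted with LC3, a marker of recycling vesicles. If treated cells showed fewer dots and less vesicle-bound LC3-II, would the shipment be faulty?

These vesicles are also a temporary state. Their formation corresponds to cell division, and their digestion by lysosomes to the sisters' parting. Here, though, departure may speed up, so the count would understate activity and a sound shipment could be returned. Unlike the parting of sisters, this exit is easily blocked with a drug.

The result would not establish a fault. Where autophagy already runs fast, active inhibitor can reduce both dots and LC3-II within hours because vesicles are cleared sooner. Before setting any pass mark, find which way a trusted batch moves them at the same dose and time. Then test both batches and vehicle, with and without 40 µM chloroquine to block lysosomes. Accept a fall if it matches the trusted batch, is prevented by chloroquine, and accompanies loss of phospho-S6, a separate sign of mTOR activity, with drug alone.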